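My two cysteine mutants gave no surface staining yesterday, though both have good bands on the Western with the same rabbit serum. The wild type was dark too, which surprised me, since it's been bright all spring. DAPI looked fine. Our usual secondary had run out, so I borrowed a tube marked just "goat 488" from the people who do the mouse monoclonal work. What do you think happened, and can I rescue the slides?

The borrowed secondary is almost certainly goat anti-mouse, which won't recognize your rabbit primary. "Goat" only tells you the animal it was raised in. Since the wild type was dark too, this run says nothing against your mutants.

The slides are probably rescuable, because the rabbit antibody should still be bound. Keep them cold and dark, and try a wild type slide first:

- Remove any sealant and soak in PBS until the coverslip slides off without prying. Hardened mountant may take several hours.
- Wash three times for five minutes in PBS, then block for 30 minutes in your usual buffer.
- Add a labeled anti-rabbit 488, typically at 1:500, for an hour in the dark. There is no need to strip the old secondary.
- Wash, remount and image with your usual settings.

Ask the lenders what was in the tube, which may settle it in a minute. If it really was anti-rabbit, suspect a spoiled tube or the microscope's green channel, which you can check with an old bright slide. If the rescued wild type is weak, repeat both antibody steps with a fresh serum aliquot, or start with new cells.

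Mounting and soaking can make membranes leaky, so confirm the mutants' surface staining on fresh cells. The Western shows that they are made, but not that they reach the surface. If they stay dark beside a bright wild type, they could still be exported, since a cysteine substitution can hide epitopes in the folded protein. Check by treating intact, unfixed cells with proteinase K and blotting. Losing the band while a periplasmic control survives indicates export.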